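An immunologist would naturally assume that a probe for a particular T cell receptor finds every cell bearing it. In tumours, though, it can miss impaired cells that still respond in a cytokine test, probably because their receptors bind it too feebly.

A virologist might equally trust a fluorescent reporter to reveal every infected cell. But cells dying of infection stop shining and pass as uninfected. In both fields, the worst affected cells become the hardest to recognise.

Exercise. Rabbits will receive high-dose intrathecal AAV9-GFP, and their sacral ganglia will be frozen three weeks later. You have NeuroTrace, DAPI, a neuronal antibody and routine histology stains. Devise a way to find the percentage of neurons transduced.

Solution. The denominator must be identified in cells that treatment may harm, and harm can silence any single marker. NeuroTrace could fail as the probe and reporter do, understating transduction and disguising injury. Rabbits need testing, but mice treated this way have some bright neurons lacking NeuroTrace, probably from overexpression, and satellite cell nodules replacing others.

Here the reporter offers a way to recover cells. Outline nucleated neurons on NeuroTrace with GFP hidden, then search GFP for missed ones, confirming nuclei with DAPI. Add these to numerator and denominator, and report both percentages. Use the antibody to seek neurons lacking both signals, although it too may fade. Finally, grade nodules blind on hematoxylin and eosin sections, reporting a percentage of survivors if lesions are present.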